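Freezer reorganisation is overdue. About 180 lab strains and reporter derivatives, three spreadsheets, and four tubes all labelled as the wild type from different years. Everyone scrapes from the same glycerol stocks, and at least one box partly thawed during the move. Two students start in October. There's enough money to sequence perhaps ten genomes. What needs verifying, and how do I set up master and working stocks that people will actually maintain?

Sequence all four wild types, since they may have diverged, and spend the other six genomes on key parents and strains behind current papers. Check other strains as needed by markers, PCR and reporter activity. Streak the thawed box now, verify and refreeze.

Make two master vials per strain in 15 to 20% glycerol, kept in separate −80 °C freezers under one person's control. Make working vials only for frequently used strains, scrape them on dry ice, and replace them from the master. Keep the old tubes.

Merge the spreadsheets into one, recording unique number, genotype, parent, location and verification, with no freezer space allowed without a number. Before October, finish the twenty or so most used strains and give each student their own working set.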